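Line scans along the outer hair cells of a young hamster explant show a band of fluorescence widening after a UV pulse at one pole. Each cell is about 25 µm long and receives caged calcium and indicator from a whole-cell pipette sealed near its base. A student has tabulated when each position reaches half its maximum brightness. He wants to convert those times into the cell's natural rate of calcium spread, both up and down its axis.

Start with what sets those times. Ignoring unbinding, a small calcium excess c roughly obeys

∂c/∂t = D ∂²c/∂x² − kB(x)c,

where D is the diffusion coefficient, k the binding rate constant, and B(x) the free chelator concentration at position x. In a symmetric cell with uniform B, flashes at opposite poles give mirror-image responses.

Unphotolyzed cage contributes to B. An open pipette replenishes it at one end while removing native buffers, so the two flashes no longer meet equivalent conditions. The times then reflect the pipette as well as the cell, and apparent speeds can fall severalfold and differ by direction. Knowing the pipette concentration does not undo this.

The remedy is to remove the reservoir. Incubate explants with NP-EGTA AM and Fluo-4 AM, each at 20 µM, for 40 minutes at 37°C, rinse, and flash unpatched cells. Speed is the slope of distance against half-rise time. Because B is now unknown, compare similarly sized responses from one loading batch. The sink explanation remains inferred, so check directly whether any asymmetry persists without the pipette.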